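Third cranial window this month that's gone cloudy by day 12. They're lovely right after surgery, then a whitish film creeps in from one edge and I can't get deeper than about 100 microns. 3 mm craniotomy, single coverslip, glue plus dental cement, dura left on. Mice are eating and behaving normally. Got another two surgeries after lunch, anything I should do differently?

This is most likely dural thickening or bone regrowth filling the gap under the coverslip. Infection is unlikely without pus or inflamed vessels.

This afternoon, use a plug: bond one or two 3 mm #1 coverslips to a 5 mm one with UV optical adhesive, and cure fully. Seat it snugly, resting gently on the dura, and hold it down while gluing. Failing that, thin the surrounding skull so your coverslip sits lower.

Drill in short bursts with saline cooling, remove bone chips, stop all bleeding and keep glue off the dura. Give dexamethasone (2 mg/kg) beforehand if your protocol allows.

Under the dissecting scope, bone looks chalky and sharp-edged, while dura looks hazy and vascular. Neither usually clears, so image any clear areas soon or replace the window.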